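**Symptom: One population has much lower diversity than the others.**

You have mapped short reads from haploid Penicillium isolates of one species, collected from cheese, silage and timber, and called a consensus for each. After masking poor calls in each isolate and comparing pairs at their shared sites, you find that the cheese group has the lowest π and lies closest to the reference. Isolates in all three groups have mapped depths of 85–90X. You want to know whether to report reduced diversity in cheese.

Compare sequencing depth across the groups first. Low π together with closeness to the reference can be an artifact when one group was sequenced more thinly, since shallow consensus genomes miss real differences. In that case you would keep only genomes deep enough for distance to have stopped rising. Your isolates are all deep and almost identical in depth, so that explanation does not apply. Keep them all and read the contrast as biological.

Finish in the ordinary way. Confirm that each distance is the mismatch count divided by all positions called in both isolates, invariant ones too. Take the mean within each source for π and between sources for Dxy, and inspect the values by chromosome. Check for repeated sampling of one clone, which would lower π, and for admixed tracts, which could raise it in the other groups.

Then report that the cheese isolates are less diverse, and state the depths. Their closeness to the reference may simply mean that the reference strain belongs to a related lineage.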